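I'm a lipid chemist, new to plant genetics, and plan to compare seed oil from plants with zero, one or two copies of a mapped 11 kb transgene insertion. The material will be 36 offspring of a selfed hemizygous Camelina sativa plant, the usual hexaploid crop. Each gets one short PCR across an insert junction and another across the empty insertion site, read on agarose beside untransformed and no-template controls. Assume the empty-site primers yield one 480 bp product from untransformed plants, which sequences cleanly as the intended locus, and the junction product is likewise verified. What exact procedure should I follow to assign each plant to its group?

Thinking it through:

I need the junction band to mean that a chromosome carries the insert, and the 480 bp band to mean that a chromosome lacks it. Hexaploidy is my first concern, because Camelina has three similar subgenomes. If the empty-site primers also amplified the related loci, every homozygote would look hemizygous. The product sequences cleanly, but from which DNA? Untransformed plants contain the perfectly matched site, which can outcompete its relatives. In a two-copy plant, that site is over 11 kb long on both chromosomes and drops out of the competition. The primers might then amplify a related locus at about 480 bp, and neither control would warn me.

Scoring by bands alone could thus put the roughly nine two-copy plants into the one-copy group. That would distort its oil composition, erase the dosage comparison, and perhaps persuade me that two copies are lethal.

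I'd run both PCRs on leaf DNA from all 36 plants. The empty-site band alone means zero copies, and a clear junction band alone means two. Both bands mean only that the plant carries at least one copy. For each of those plants, I'd sequence its own 480 bp product and compare it with the three subgenome sequences wherever they differ. The intended locus supports one copy, while only a relative's sequence means probably two.

If relatives turn up, I'd redesign the primers to end, at their 3' tips, on bases unique to the target. Suspected two-copy plants should then lose the band while their one-copy siblings keep it. Only then would I fix the groups for oil analysis.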